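What does a faint final signal say about earlier events?

In MRI tracing, manganese placed in mouse cortex can brighten distant brain targets within hours. Some fade by the following day, probably because clearance outruns delivery, so scanning only then makes them look weakly connected.

In pooled stem cell screens, strong differentiation factors act within a day, but the cells carrying them are gradually outgrown. Harvesting days later makes the best candidates scarce. By different routes, both delays conceal an early effect.

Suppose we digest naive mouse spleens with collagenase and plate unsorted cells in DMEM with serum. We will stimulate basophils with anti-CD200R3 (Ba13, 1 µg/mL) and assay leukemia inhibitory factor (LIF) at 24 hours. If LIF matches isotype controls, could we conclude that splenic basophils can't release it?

Again, one delayed reading stands for an entire response.

| Part | MRI | Screen | Spleen |
|---|---|---|---|
| Trigger | Injection | Factor induction | Antibody |
| Early effect | Bright target | Altered cells | Possible LIF rise |
| Late verdict | Weak connection | No hit | No release |

The negative could therefore be false. In lung digests, anti-FcεRIα (MAR-1) can raise LIF at 3 hours but not 24. Independently of timing, Ba13 can fail to induce LIF, IL-4 or oncostatin M there, for unknown reasons.

Those findings vary between labs, and spleen needs its own check. Run MAR-1 beside Ba13, each at 1 µg/mL, collecting at 3 hours and from separate wells at 24. Require IL-4 above isotype before interpreting absent LIF.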